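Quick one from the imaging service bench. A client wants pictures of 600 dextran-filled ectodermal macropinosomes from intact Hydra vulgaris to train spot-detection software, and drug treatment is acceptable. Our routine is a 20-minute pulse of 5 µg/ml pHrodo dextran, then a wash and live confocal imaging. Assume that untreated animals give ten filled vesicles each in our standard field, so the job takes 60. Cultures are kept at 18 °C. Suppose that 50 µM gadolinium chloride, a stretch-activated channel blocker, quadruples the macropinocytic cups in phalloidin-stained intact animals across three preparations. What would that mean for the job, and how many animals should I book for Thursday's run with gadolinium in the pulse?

It is tempting to divide sixty animals by four and book fifteen, so let us check what each number counts. Phalloidin shows actin cups that were open at the moment of fixation. The client needs vesicles that have closed, trapped dextran during the pulse, survived the wash and become acidic enough for pHrodo to glow. Several steps separate those two measurements.

The number of cups in a snapshot depends on how often they start and how long they last. Four times as many could mean that cups form four times as often, which would help us. It could equally mean that each takes four times as long to close, leaving the yield unchanged, or that many stall and never close, reducing it. Gadolinium is not very selective, and calcium entry and membrane tension could affect closure as well as initiation. All three preparations share this ambiguity, so their agreement makes the cup increase believable without telling us about filled vesicles.

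Some other concerns matter less. Both counts come from intact animals, so we are not extrapolating from cut tissue. The culture temperature and imaging routine are already reflected in the baseline of ten vesicles per field. Drug-altered appearance could matter for a biological study, but this client accepts treatment and wants spots for software training. The real gap is that nothing yet measures dextran uptake with the drug present.

Now compare the costs. Sixty untreated animals should give about 600 vesicles. Fifteen treated animals would give only 150 if uptake were unchanged, and even sixty could fall short if closure were impaired. With no saving we can count on, the drug only adds uncertainty to a job we can already deliver.

Book 60 animals for Thursday and run the routine pulse without gadolinium. The result would show more cups present at one time, but would not establish more filled macropinosomes. Slow or failed closure is a risk rather than a demonstrated effect, and I cannot reliably predict the treated yield. I am reasonably confident of about 600 from the untreated run.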